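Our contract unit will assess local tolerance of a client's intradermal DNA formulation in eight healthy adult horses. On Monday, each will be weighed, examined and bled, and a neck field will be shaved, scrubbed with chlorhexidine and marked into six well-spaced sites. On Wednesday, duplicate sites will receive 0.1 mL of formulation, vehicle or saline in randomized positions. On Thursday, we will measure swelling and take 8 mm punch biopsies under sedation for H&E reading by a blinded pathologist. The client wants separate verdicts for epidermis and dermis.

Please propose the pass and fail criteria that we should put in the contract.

The dermal verdict looks well supported. Needle injury and the injected bleb will cause some edema, hemorrhage and inflammation, but saline sites capture those, and vehicle sites separate the excipients from the DNA. Spacing and randomization make spillover and position unlikely explanations for a difference.

I am less sure of the epidermal verdict. Biopsies come three days after shaving and scrubbing, when abraded skin may show thickening, parakeratosis, crusts and neutrophils, much as it would after an irritant. Two days of rest may clear visible redness while microscopic repair is still active. An absolute threshold could therefore fail a harmless formulation. Subtracting saline scores prevents that, but if every site is already damaged, a modest real effect could disappear into the background and earn an undeserved pass. Blinding would not help, and an uninjected biopsy would identify the damage without removing it.

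I would replace shaving and scrubbing with clipping that leaves short stubble and a gentle, rinsed antiseptic wipe. For the contract, grade each layer from 0 to 4 (absent, minimal, mild, moderate, severe) and average duplicates within each horse. As a judgment to agree with the client beforehand, a layer passes if formulation exceeds saline by no more than one grade in at least seven of eight horses, and otherwise fails. Ulceration or necrosis beyond the needle track at any formulation site, absent from that horse's saline sites, also fails the affected layer, as does vasculitis for the dermis. Swelling is supporting evidence, and vehicle scores assign the cause. A layer is not evaluable if saline sites average 2 or more in over two horses. Both verdicts should be worded as tolerance at 24 hours after a single dose.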